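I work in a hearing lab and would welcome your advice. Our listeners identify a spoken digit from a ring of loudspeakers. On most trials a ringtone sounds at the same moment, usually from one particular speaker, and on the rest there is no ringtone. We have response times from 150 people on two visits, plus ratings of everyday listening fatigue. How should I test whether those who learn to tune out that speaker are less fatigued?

Control for how much the ringtone disrupts each listener, and check that your learning score stays reliable without its extreme cases. People who are disrupted more have more room to benefit, so a plain correlation with fatigue may only reflect distractibility.

Fit correct response times from the usual-speaker, other-speaker and no-ringtone conditions in a hierarchical model with correlated listener effects, including fatigue as Y. Suppression, S, is other minus usual. Capture, C, is other minus no ringtone. For every posterior draw, obtain rSY and the adjusted value, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], and summarise both with intervals.

Then plot observed S for visit one against visit two, and for odd against even trials. A few distant points can make a shapeless cloud appear consistent. Identify listeners whose squared minimum covariance determinant distance exceeds 13.8, and report reliability and the correlations both ways.

A learning interpretation has to pass both checks. If reliability approaches zero, a null is inconclusive. The evidence is largely visual, so let your own estimates guide you for sound.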